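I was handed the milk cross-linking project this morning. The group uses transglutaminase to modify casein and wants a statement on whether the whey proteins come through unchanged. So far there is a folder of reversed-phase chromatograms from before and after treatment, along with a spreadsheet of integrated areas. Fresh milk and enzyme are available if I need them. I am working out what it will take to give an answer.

Above all, I need to see the whey monomers on a gel. Their HPLC peaks can swell even as the proteins are used up, most likely because cross-linked products come off the column at the same time. Casein is so abundant that a small share of it landing there could cover a real loss. The interfering species and the size of the bias are not established, so I cannot simply correct the spreadsheet.

I will prepare milk at 0, 1, 2 and 3 U/g protein, all incubated and inactivated alike. An unheated portion will show me what heat does by itself.

Everything goes on non-reducing SDS-PAGE, using a 4–20% gradient and milk protein standards. Whey bands that fade with dose mean modification, regardless of the chromatograms. I need calibrated densitometry to quote a percentage, and I must not call a surviving band native. Size exclusion would be a poor shortcut because casein monomers overlap the whey proteins.

I will also divide each whey peak area by its area in the heated zero-dose milk. A ratio exceeding one by more than repeatability exposes interference. A ratio around one settles nothing. The casein peaks are still useful for tracking the reaction.

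For a bulk figure, I will precipitate casein and denatured whey protein at pH 4.6, filter at 0.45 µm and measure filtrate nitrogen by Dumas combustion. Protein is nitrogen × 6.38, after allowing for dilution and non-protein nitrogen, and retention is treated concentration over control concentration. This lumps the proteins together and counts any acid-soluble cross-linked material, so the filtrate gets a gel lane too.

Real loss depends on the enzyme preparation and process, and ours could be negligible. I will say that only if the independent measurements support it precisely enough. Until then, the group gets peak areas with a note that preservation is unconfirmed.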